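How can an antibody miss a protein that is there? The receptor Siglec-1 clings to sugars on its own cell, and these screen it from one high-affinity antibody. Cutting off the sugars brightens the stain with no need for extra receptor.

An antibody to METTL3 barely stains that protein in the cytoplasm, yet finds the same pool on denaturing blots, possibly because partners or folds no longer intervene. Both signals depend on how exposed the target is.

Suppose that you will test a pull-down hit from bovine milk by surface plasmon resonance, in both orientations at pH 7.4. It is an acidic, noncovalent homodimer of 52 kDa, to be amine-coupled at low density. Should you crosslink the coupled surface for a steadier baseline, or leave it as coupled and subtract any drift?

This target carries its own partner, and partners can block recognition.

| Target | Probe | Cover |
|---|---|---|
| Siglec-1 | Antibody | Sugars |
| METTL3 | Antibody | Possibly partners or folding |
| Milk protein | Bait | Possibly the second subunit |

A monomer-specific bait can look inactive in both orientations, apparently because its site is inside the dimer. Only one pair is known to support this, but overlooking it could cost you a valid hit.

Leave the surface uncrosslinked, so that the cover stays removable. After two negatives, try 30–60 seconds of 10 mM glycine, from pH 3 down toward 2, using the gentlest pulse that works. Verify in running buffer that the immobilized signal has halved. Then reinject bait at 0.05–25 µM, and keep the hit if binding is specific and rises with concentration.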